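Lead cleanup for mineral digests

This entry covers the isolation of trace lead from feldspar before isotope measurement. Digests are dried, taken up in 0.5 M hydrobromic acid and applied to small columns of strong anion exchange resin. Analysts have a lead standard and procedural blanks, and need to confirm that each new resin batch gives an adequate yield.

1. Keep the usual acid medium. Magnesium chloride is needed on lead aptamer sorbents because DNA holds divalent cations indiscriminately in dilute buffer. This positively charged resin captures anionic lead bromide complexes, so that background is absent.
2. Condition, load and rinse with 0.5 M HBr, which retains lead while most matrix elements pass.
3. Elute with 6 M HCl, in which lead binds weakly.
4. Calculate the standard's yield as 100 × lead eluted / lead applied. Accept the batch if yield and blank meet laboratory limits, since there is no sequence recognition to demonstrate.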